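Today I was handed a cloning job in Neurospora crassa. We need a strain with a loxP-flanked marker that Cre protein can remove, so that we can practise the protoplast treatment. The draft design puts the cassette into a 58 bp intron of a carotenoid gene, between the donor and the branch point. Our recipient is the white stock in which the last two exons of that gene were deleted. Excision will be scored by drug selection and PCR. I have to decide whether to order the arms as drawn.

I should order them as drawn. A short intron is risky when excision must restore function, because the leftover loxP can weaken the gene despite intact splice signals. In that case I would insert about 7 bp before the start codon, where the cassette still silences the gene and the scar can be nearly harmless. Labs report mixed results on this, so I would check excisants against wild type. But our recipient already lacks two exons, leaving no function to restore. I will simply confirm excision by PCR, expecting the recipient's product length plus the scar.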